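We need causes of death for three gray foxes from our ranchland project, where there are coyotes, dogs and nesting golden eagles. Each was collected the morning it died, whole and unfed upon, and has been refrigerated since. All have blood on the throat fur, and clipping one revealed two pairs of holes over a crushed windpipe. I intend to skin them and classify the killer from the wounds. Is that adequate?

Yes, go ahead. Wound-based diagnosis undercounts eagle kills when feeding has removed the injured tissue, and then feathers bitten from the attacker and held in the mouth may be the only clue. Nothing has eaten your foxes, so their injuries are still there to read.

Photograph each body, look over the mouth and other openings as in any necropsy, and swab the wound margins for predator DNA before further clipping. Then skin the animal, examining both the inner surface of the hide and the muscle beneath. Hemorrhage around a puncture shows that it was made in life. Follow each wound inward, record fractures and crushing, and measure the spacing of paired holes. Finish with the organs and fat reserves to look for contributing illness.

Paired canine marks with bleeding and a crushed windpipe support a mammal kill, and you can report that directly. Dogs and coyotes overlap in tooth spacing, so use the DNA and any tracks to separate them. Judge the other two foxes on their own wounds in the same way.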